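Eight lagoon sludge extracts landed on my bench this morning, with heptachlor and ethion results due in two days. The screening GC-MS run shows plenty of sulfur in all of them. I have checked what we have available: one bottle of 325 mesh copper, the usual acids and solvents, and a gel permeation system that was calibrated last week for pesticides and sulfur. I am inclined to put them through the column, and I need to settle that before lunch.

Am I dismissing copper too quickly? I would be if ours were 10–40 mesh granules, which, after acid activation and thorough rinsing, leave these pesticides largely intact in cold solvent. But our bottle is 325 mesh. That is fine powder, exactly the material behind the EPA warning about heptachlor and ethion, so the usual caution stands.

I will go ahead with gel permeation, ending collection before sulfur elutes. A blank and a spiked extract will run with the batch, and I will confirm that the sulfur peak is absent before reporting.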